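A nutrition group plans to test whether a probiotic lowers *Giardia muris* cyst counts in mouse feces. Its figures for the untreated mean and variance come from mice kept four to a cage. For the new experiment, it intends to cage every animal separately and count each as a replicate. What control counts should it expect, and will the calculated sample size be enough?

If controls average C cysts and treatment removes a fraction f, the difference available to detect is fC. Here C is known only for groups.

In dexamethasone-treated mice with *Cryptosporidium parvum*, isolation lowers counts several-fold or more. For *Giardia* that is only a risk, but any fall in C shrinks fC too. Check by running six to eight singles beside at least three control cages.

Grouping makes observations correlated: four cagemates with correlation ρ require 1 + 3ρ times as many mice. Until checked, keep fours, sample individually, and randomize and analyze by cage.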